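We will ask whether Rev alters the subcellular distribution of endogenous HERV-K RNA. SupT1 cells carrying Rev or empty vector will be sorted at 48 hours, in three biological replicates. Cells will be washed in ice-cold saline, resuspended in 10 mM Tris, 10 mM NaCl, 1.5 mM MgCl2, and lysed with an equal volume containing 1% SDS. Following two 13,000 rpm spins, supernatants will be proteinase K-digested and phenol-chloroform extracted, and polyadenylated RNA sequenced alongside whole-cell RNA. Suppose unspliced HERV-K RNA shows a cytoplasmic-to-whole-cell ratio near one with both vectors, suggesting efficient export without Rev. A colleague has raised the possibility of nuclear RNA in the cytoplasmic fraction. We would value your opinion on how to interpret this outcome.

Working back from a ratio near one, the question is whether the two samples ever contained different RNA. Your hypotonic buffer would swell the cells and leave nuclei intact, but adding an equal volume of 1% SDS gives 0.5% SDS. That is well above what is needed to dissolve membranes, and it disrupts the nuclear envelope, lamina and RNA-protein complexes. Protocols that preserve nuclei use a mild nonionic detergent such as NP-40 at this step.

The two spins cannot rescue this, because there will be essentially no intact nuclei to pellet. Some chromatin and debris may come down, but released nuclear RNA will stay in the supernatant. Poly(A) selection will not remove it either, since unspliced HERV-K RNA is polyadenylated while still in the nucleus. RNA quality, library metrics and agreement between replicates could all look excellent. The main clue at the bench would be a viscous lysate or a stringy pellet.

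A little nuclear leakage would merely shrink a Rev effect. Here the release is likely to be extensive, so you would effectively be comparing whole-cell RNA with whole-cell RNA. That gives a ratio near one with either vector, whether HERV-K RNA is exported or completely retained.

Your colleague is very probably right, and this outcome supports neither Rev-independent export nor a lack of Rev effect. Check the existing reads for NEAT1, MALAT1 and retained introns, which I expect to be about as abundant in the cytoplasmic libraries as in the whole-cell ones. Then repeat on ice with roughly 0.1–0.5% NP-40 or IGEPAL, confirm intact nuclei by microscopy, pellet them gently, and add SDS only to the separated supernatant. Keep the nuclear fraction, verify separation with NEAT1 or U6 against mature GAPDH mRNA, and include an RRE-containing reporter to show that you can detect Rev-dependent export.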